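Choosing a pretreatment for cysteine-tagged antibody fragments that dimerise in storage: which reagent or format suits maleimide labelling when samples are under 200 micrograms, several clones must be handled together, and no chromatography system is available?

I'd use soluble TCEP followed by 0.5 mL, 7 kDa spin desalting columns, or a 96-well desalting plate for many clones. This needs only a centrifuge and keeps small samples concentrated.

Start with protein at 1 to 2 mg/mL in phosphate buffer at pH 6.8 to 7.0 with 1 to 2 mM EDTA. For nanobodies and scFvs, use about 10 equivalents of neutralised TCEP for 30 minutes at room temperature. For Fabs or other fragments with an interchain disulfide, titrate from 1 to 3 equivalents. Desalt, since TCEP consumes maleimide, then immediately add 3 to 5 equivalents of label for one to two hours. Quench with cysteine and desalt again.

Immobilised TCEP is useful if you want to skip the first desalting step, but it is slower and losses on the resin matter at this scale. Below about 50 µg, I'd instead use 2 equivalents of soluble TCEP and add 10 equivalents of label directly. If TCEP splits your Fabs, cysteamine is gentler, though it must be removed thoroughly.

Try one clone first, capping a reduced aliquot with N-ethylmaleimide and checking for monomer on a nonreducing gel. A large TCEP excess may also open a nanobody's buried disulfide, which that gel can miss. Susceptibility varies, so check each clone for one label per protein by absorbance or intact mass. If you get more, cut the reduction to 5 minutes at room temperature or 15 minutes on ice. Equilibrate all the columns beforehand, because dimers start reforming once the reductant is gone.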